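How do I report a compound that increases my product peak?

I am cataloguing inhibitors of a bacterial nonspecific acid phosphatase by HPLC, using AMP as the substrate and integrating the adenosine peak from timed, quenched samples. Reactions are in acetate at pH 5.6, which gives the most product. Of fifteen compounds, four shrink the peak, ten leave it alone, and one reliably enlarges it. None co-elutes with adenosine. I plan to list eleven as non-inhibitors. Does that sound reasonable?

Each peak records turnover at the pH of the reaction tube, however cleanly the column separates things afterwards. Binding and turnover can both shift with pH, so your eleven are only non-inhibitors at pH 5.6. A compound that stimulates there can inhibit at pH 8.

Repeat all fifteen in both acetate at pH 5.6 and Tris at pH 8, with matching salts. The alkaline reaction will probably be slower, so add time or enzyme until you have a measurable, linear time course. After subtracting enzyme-free blanks, calculate the rate with compound divided by the vehicle rate at the same pH.

List a compound as an inhibitor if either ratio is reproducibly below control scatter, and state the pH. Do not average them, because opposite effects could cancel. Your enlarged peak suggests an interaction, so run a dose series at both pH values. Also check tag-free protein, including by size-exclusion chromatography, since tags can alter assembly.

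The evidence for reversal is limited and comes from an artificial substrate. Your paired runs will show whether it happens with AMP.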